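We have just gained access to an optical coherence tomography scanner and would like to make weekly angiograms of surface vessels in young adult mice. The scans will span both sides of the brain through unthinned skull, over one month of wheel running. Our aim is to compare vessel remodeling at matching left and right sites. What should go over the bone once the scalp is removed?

Most people reach for superglue or clear dental acrylic, but these solidify by themselves, often preserving flaws that shadow the vessels in every scan. Choose NOA61, an optical glue that waits for ultraviolet light. Seat a coverslip on a central droplet, fill the margins, and clear out all bubbles under a microscope before curing with the eyes protected.

The bone needs no chemical soak. Urea/detergent clarity is usually temporary, while EDTA makes no appreciable difference to vessel visibility. Findings across labs conflict, so track shadowed area weekly in pilot animals on your scanner.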